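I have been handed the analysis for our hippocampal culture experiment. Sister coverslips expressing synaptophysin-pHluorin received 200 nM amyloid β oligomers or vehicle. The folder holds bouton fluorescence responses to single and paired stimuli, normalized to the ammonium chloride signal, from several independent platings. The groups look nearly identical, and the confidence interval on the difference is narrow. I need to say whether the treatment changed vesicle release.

I would hesitate if this were a paired-pulse ratio of AMPA responses, which can stay flat under amyloid despite altered release. Resting receptor desensitization might hide an increase, although that idea is unreplicated and labs disagree about how desensitization affects the ratio. I would then need to check with imaging, supported by cyclothiazide.

But these signals come from pHluorin, which already reports exocytosis independently of postsynaptic receptors. I will compare the groups across platings as usual and report no detectable change at this dose and exposure, with the confidence interval.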